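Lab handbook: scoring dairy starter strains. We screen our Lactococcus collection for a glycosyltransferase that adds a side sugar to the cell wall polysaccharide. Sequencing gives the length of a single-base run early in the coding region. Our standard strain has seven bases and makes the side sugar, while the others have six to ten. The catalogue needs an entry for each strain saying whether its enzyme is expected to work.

Most people would first mark every in-frame length active, but this can overcount.

1. Score seven ON in otherwise identical genes, because its activity is proven.
2. Score six, eight and nine OFF, because they shift the frame early.
3. Enter ten as "in frame, function unresolved", outside the ON count. It adds an amino acid, which can disable an enzyme, although how often is unknown.
4. Assay several independent ten-base strains beside active and frameshifted controls, confirming tract length and acceptor polysaccharide. Consistent product means ON, and consistent absence means OFF.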